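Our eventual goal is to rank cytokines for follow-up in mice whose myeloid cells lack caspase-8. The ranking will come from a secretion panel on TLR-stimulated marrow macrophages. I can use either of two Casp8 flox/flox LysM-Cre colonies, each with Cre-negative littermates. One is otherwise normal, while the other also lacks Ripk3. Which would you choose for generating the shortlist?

Try the otherwise normal colony first. Ripk3 deletion suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses, so real candidates could drop off your list. You may not need its protection, since flox/flox marrow can give deficient macrophages in 100 ng/mL M-CSF with RIPK signaling intact. Because outcomes vary between labs, first check day-7 yield, deletion by PCR and blot, and resting and stimulated LDH. If deletion and yield are good and death is modest, rank from those cultures and use the Ripk3-deficient colony only as a parallel comparison.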